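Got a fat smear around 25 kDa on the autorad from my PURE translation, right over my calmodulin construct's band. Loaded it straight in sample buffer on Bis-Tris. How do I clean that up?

That smear is most likely tRNA still carrying labeled methionine or short peptides, assuming you're labeling with 35S-Met. Charged tRNA runs around there, and the near-neutral pH of Bis-Tris gels preserves the ester linkage.

Treat with RNase A before adding sample buffer. Stop the reaction, add RNase A to 0.1 to 0.2 mg/mL and EDTA to about 20 mM to open up the ribosomes, and incubate for 15 to 30 minutes at 37 °C. Run treated and untreated samples beside an untreated no-template reaction. A smear that appears without template and disappears with RNase is charged tRNA.

If you need to keep peptidyl-tRNA intact, for instance to see stalled chains, digest only half of each sample. Full-length peptidyl-tRNA should run roughly 20 kDa above the free protein. As an alternative to RNase, hydrolyze the ester with 0.1 M NaOH for 10 minutes at 37 °C, then neutralize before loading.

If the band itself stays fuzzy afterward, suspect calmodulin's calcium binding, which shifts its mobility even in SDS. Give every sample the same excess of chelator, such as 5 mM EGTA, though the EDTA above should already cover this. A remaining ladder below the band points to incomplete products, so check the template and try a longer reaction.

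Load only 1 to 2.5 µL of reaction per lane, use MES running buffer for this size range, and fix and rinse the gel before drying to remove free label.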